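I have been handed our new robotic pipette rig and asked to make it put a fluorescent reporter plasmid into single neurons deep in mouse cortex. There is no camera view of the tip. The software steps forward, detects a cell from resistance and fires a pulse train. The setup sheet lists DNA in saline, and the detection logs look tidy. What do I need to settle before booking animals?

My priority is the filling solution. Saline can give flawless detection and no labelled neurons, and automation won't change that. I'll put the DNA in internal solution (in mM: 125 potassium gluconate, 10 NaCl, 20 HEPES, 3 Mg-ATP, 0.4 Na-GTP; pH 7.3, 290 mOsm). I'll program a halt at an 8–10% resistance rise and require spikes before electroporating, evoking them in quiet cells with 2–5 ms, 10–200 nA pulses. The evidence for switching is narrow, so I'll inspect two or three brains before trusting the rig.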